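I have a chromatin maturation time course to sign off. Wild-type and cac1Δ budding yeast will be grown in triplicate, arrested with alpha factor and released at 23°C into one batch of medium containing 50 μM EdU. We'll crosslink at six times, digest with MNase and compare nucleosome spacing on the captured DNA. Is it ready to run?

Every culture gets the label while alive, so nothing here shows what happens without it. If a label disturbs its target, replicates simply repeat the disturbance. I'm reminded of MitoTracker Red, which can make plant mitochondria look elongated however well the stained batches agree.

EdU is my stain, with the added trouble that it affects the strains unequally. Wild type copes with 50 μM, whereas cac1Δ can activate its checkpoint and struggle through S phase. Nobody knows why. I could end up reporting a drug-induced delay as slow maturation.

So it isn't ready, and a lower dose is unvalidated. Both strains should be density labelled. I'll make their DNA heavy with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, move them to light medium for the last hour of arrest, and release without EdU. Digested DNA will go into CsCl, at 1.4 g per gram of Tris-EDTA. After spinning, I'll collect about 20 fractions and sequence the replicated heavy-light DNA alongside the unreplicated heavy-heavy.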